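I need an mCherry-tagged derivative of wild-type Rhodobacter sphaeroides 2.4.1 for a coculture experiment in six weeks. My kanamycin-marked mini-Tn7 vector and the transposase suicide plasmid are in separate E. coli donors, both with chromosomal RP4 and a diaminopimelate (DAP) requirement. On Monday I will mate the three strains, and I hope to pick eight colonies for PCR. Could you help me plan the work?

Change Monday's mixture, because those three strains alone may leave you nothing to pick. Add a DAP-dependent helper carrying pEVS104. Chromosomal RP4 ought to make it unnecessary, yet it recovers integrants in this species.

Use washed suspensions at OD600 3, starting with 1 mL Rhodobacter, 200 µL transposase donor, and 400 µL each of mCherry donor and helper. Spin at 4,000 × g and mate on antibiotic-free DAP agar at 30°C, with some spots left four hours and others overnight. Resuspend each in 1 mL and spread dilutions and the concentrated remainder on Sistrom's kanamycin plates lacking DAP. Published experience is slim, so expect few colonies until you have counted your own.

Given your deadline, also move a constitutive tnsABCD pBBR1 plasmid into 2.4.1 now. Grow that recipient with its antibiotic, such as 25 µg/mL spectinomycin, and mate in the transposon. Transposase made in advance raises recovery considerably. After 24 hours of unselected growth, patch twenty colonies to find plasmid-free integrants. Finally, verify the glmS junction and measure fluorescence.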